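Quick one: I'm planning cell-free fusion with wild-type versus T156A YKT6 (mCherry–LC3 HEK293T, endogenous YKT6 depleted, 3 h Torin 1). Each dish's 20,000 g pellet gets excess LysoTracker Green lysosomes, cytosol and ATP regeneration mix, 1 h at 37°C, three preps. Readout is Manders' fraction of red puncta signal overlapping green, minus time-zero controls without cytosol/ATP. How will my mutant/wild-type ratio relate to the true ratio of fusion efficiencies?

Your mutant/wild-type ratio should be about equal to the true ratio of fusion efficiencies, within the scatter of your three preps.

The thing I paused over is that you're loading one dish's pellet per reaction, and T156A cells could well contain a different number of autophagosomes after Torin 1. For that to distort the ratio, though, either the readout would have to scale with input or the autophagosomes would have to compete for a limited supply of partners. Neither applies here. Your Manders' coefficient divides the red signal overlapping green by the total red puncta signal, so it is already a fraction of the material you put in. If one pellet has twice as many autophagosomes and they fuse equally well, both the overlapping and total signals double, and the coefficient stays put. With lysosomes in excess, each autophagosome also has about the same chance of meeting one in either reaction. A smaller pellet mainly gives you fewer puncta to score, which costs some precision without pushing the ratio either way.

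Chance overlap depends mostly on how much of the field is green, which should be similar in both arms, and your time-zero subtraction removes that baseline along with any overlap present at the start.

So subtract each variant's own time-zero value from its 1 h value, then divide mutant by wild type within each prep, using the same thresholds throughout. As an illustration, if wild type rises from 0.05 to 0.35 and T156A from 0.05 to 0.20, the ratio is 0.15/0.30, and the mutant fuses about half as efficiently over that hour. Report the three paired ratios with their geometric mean, treating preps as the replicates.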